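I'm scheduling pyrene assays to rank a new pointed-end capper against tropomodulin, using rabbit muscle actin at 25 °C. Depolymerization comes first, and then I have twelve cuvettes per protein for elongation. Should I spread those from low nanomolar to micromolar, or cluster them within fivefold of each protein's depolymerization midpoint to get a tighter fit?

Spread them. Clustering lets one activity choose the dose range for another, which works only if both respond at similar concentrations. When the second is much more sensitive, every dose lands on its plateau, and no amount of fitting recovers the midpoint.

Here you'd be letting protection against subunit loss set the range for blocking addition. That works for tropomodulin, which does both at about 0.1 to 0.2 µM. But certain cappers, for unknown reasons, need several micromolar for the first and only tens of nanomolar for the second. If yours is one, you'd get a flat line and couldn't tell whether it beats the reference.

A capper that looks far weaker on shrinking filaments can be the stronger on growing ones, so give elongation its own range. Use one cuvette without capper and eleven in 2.5-fold steps from 2 nM to about 19 µM. Preincubate with capped seeds, add 2 µM monomer, and normalize the initial slopes to the control. Fit both midpoint and maximal inhibition, treat tropomodulin likewise, and give a ranking for each assay.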